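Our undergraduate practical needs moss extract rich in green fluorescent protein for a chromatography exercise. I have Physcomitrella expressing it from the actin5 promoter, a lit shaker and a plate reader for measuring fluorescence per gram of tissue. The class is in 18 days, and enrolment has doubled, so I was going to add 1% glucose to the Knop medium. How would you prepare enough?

Set up more flasks and skip the glucose. Over that period, 1% glucose or sucrose can deprive lit moss of most of its actin5-driven protein, and glucose buys little growth. For a boost, give at least three flasks 10 µM 1-naphthaleneacetic acid and keep three untreated. This auxin can raise production, whereas sugar lowers it, although both promote caulonemal filaments. Judge by extract fluorescence per gram times harvested weight, sampling until class day. The sugar evidence covers only one protein, so any glucose trial needs those sugar-free controls throughout.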